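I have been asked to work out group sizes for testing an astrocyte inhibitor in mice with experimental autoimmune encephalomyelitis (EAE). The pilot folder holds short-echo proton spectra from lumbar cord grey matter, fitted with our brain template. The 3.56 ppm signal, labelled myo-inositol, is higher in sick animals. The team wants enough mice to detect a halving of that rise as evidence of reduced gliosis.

Before calculating anything, I need to know what this endpoint measures. In lumbar grey matter, glycine appears to dominate that peak, so the rise is more plausibly glycine, and halving it would not demonstrate reduced gliosis. I will refit with both metabolites in a sequence-matched basis, extending to 4.2 ppm to capture myo-inositol's 4.06 ppm resonance. If its Cramér-Rao bounds mostly exceed 15%, its change is undetermined and cannot support a power calculation. Evidence for the assignment is limited, so I will compare residuals with and without glycine. Group sizes should rest on astrocyte staining.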